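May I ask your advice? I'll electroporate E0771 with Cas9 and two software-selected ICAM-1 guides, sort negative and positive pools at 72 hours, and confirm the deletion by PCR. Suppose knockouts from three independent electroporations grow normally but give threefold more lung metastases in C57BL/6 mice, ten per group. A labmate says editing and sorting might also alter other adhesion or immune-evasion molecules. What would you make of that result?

I start by asking what would have to happen for your labmate's explanation to work. Some other change would need to track with the ICAM-1-negative pool three separate times and triple metastasis without affecting growth. Both pools experience electroporation, Cas9 exposure, staining and sorting, so general handling stress is shared and should fade. Pools also average out the quirks that make individual clones unreliable.

Could sorting pick out a pre-existing ICAM-1-low population with different adhesion or immune properties? That would matter if such cells made up much of the negative pool. With efficient editing and PCR showing that the deletion predominates, I would expect most to be ordinary cells that lost the gene. A quick look at ICAM-1 staining in the parental line would show whether a sizeable negative population even exists.

Off-target cutting is the one error I could see repeating, since every electroporation uses the same guides. But a guide selected for specificity would have to disrupt, in a substantial share of cells, another gene that happens to restrain metastasis. That is possible, but much less likely than an effect of the confirmed deletion. Changes in other molecules caused by ICAM-1 loss itself would be part of its mechanism.

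I would read the result as good evidence that tumour cell ICAM-1 suppresses lung metastasis of E0771 in these mice. Re-expressing ICAM-1 or using different guides would strengthen the attribution, and I would expect either to confirm it. Whether adhesion or immune clearance is responsible remains a separate question.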